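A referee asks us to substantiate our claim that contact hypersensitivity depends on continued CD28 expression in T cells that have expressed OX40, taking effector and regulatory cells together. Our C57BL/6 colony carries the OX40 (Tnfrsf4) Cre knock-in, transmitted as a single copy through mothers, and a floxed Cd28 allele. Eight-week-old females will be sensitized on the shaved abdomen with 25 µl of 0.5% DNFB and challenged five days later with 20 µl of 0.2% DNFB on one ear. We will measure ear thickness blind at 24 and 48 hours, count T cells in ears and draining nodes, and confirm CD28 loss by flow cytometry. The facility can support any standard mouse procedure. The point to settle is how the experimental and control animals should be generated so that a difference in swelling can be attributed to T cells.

The obvious cross gives Cre-positive and Cre-negative floxed littermates, but the knock-in disrupts one copy of Tnfrsf4. That comparison would change OX40 dosage and Cre exposure along with CD28, and OX40 itself supports T cell responses. Reduced dosage might be harmless, but the controls should carry the same single Cre allele.

Next, could deletion outside T cells explain the swelling? OX40 can appear on some innate lymphoid, NK and other cells, which makes marrow chimeras or T cell transfers tempting. However, deletion matters only in a cell that both activates Cre and uses CD28. CD28 function is largely confined to T cells, with no established role in keratinocytes or ear vessels. Plasma cells express it, but antibody is unlikely to drive this five-day response. Some NK cells do too, which leaves a small, easily checked possibility. That does not justify irradiation or transfer into lymphopenic hosts, both of which would disturb the effector and regulatory balance you are measuring.

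Deletion in regulatory cells is no confound, since your claim includes them. Germline recombination with this driver is chiefly a concern through fathers, which maternal transmission avoids, and your flow cytometry would expose CD28 loss throughout the naive population.

I would therefore breed intact animals, crossing Cre-heterozygous Cd28 flox/+ mothers with Cre-negative Cd28 flox/+ fathers. Compare Cre-positive flox/flox daughters with their cohoused Cre-positive Cd28 +/+ sisters. Each class will be about one pup in sixteen, so the breeding needs to be sized accordingly. Add an NK gate to the planned CD28 staining to check that those cells are spared. I am fairly confident this design will let you attribute a swelling difference to CD28 loss in T cells that have expressed OX40, without chimeras or transfers.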